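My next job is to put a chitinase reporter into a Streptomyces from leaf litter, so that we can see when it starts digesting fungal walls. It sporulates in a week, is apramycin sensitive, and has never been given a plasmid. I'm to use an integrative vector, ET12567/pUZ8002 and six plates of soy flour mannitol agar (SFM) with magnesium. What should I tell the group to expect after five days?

Six plates sounds like six chances, but they all repeat one condition, chosen for other organisms. If a strain happens not to take up DNA in that setting, every replicate fails together, and the agreement makes the failure look convincing. I could have six bare SFM plates, and then spend weeks varying heat treatment and cell ratios on an agar that was never going to work.

Can I predict that from how it grows? No. Even good sporulation isn't a proven guide, and the reason that media differ is unknown. I'll tell the group that zero is possible and that day five is too soon to judge.

Since success can hinge on the agar, I'll pour casein starch plates as well this time: 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7. Both media get 10 mM MgCl₂. I'll also move the vector into S17-1, making four combinations. That methylating donor can give upwards of ten times the yield, though ours may rank the donors differently.

Everything stays in the incubator for at least ten days. If slow, shiny colonies without spores turn up, I'll treat them as candidates, restreak them under selection without added magnesium or calcium, and test both junctions.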